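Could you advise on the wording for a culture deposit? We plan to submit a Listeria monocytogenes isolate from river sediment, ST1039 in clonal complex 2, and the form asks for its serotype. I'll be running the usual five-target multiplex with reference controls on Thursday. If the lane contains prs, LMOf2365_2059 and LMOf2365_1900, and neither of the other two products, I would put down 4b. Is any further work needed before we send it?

That would be the full 4b pattern, and a clonal complex 2 isolate showing it is correctly called 4b. The misassignment in this complex involves ST782, which lacks LMOf2365_1900 and so gives the two-band profile normally read as 1/2b. A lane like that calls for serology or core-genome typing. The one you describe includes LMOf2365_1900, so the concern doesn't apply and no extra confirmation is needed. Check that Thursday's controls behave, read the three bands with the standard key, and submit the isolate as 4b, noting the method on the form.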